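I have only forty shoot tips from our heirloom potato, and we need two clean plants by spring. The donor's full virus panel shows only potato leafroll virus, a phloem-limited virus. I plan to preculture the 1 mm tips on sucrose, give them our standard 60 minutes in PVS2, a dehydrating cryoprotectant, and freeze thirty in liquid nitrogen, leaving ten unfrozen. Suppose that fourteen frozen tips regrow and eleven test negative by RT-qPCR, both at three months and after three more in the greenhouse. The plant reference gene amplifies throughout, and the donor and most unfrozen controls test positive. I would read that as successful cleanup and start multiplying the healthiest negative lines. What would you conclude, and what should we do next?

The result to be explained is eleven of fourteen regrown tips testing negative twice. Freezing tends to kill the larger, vacuolated cells, including developing phloem, while sparing the small, dense cells of the meristem. A phloem-limited virus should be especially vulnerable, and the donor panel shows no second virus that might persist nearer the dome.

Temporary suppression is the first alternative, since tiny regenerants can carry too little virus to detect. However, three further months in the greenhouse provide abundant new phloem in which surviving leafroll virus should multiply. A hidden infection remains possible, but is unlikely after that interval.

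Assay failure fits poorly too. The reference gene amplifies throughout, arguing against degraded RNA or serious inhibition, and the positive donor shows that the primers recognise this isolate. Positive unfrozen plants show that the virus remains detectable after tissue culture.

The handling could also do more than intended. Cutting a 1 mm tip sometimes excludes infected tissue, and PVS2 is osmotically harsh and toxic enough to kill some vacuolated cells without freezing. Either could explain the occasional negative control. Yet most controls stayed infected, which points to freezing as the main contributor, and a plant is equally useful whichever step cleared it.

Finally, injury could lead to regrowth through callus and produce off-types, which would matter in an heirloom. Nothing described suggests this, and shoots growing directly from surviving meristems are generally true to type. Nor has toxicity exhausted the scarce material, since eleven candidates remain against a requirement of two.

The cleanup can be accepted with high confidence, and no extra experiment is needed. Multiplication of the healthiest twice-negative lines should begin now for spring.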